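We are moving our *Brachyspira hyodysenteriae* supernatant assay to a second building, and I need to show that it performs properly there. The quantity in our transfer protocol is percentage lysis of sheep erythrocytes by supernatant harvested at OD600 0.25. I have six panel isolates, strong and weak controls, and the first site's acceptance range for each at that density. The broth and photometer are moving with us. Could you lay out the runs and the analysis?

A single harvest density can mislead when the aim is to label an isolate's overall capacity, since some strains that are weak early match the strong reference in denser culture. Your protocol defines the quantity as lysis at OD600 0.25, and your acceptance ranges refer to that same condition. One matched harvest is therefore the right design.

1. Grow independent cultures of each panel isolate and both controls, using the number of replicates in your protocol. Repeated wells from one culture do not count as independent cultures.

2. Harvest each at OD600 0.25, within about 0.05 unless your protocol is stricter. Go by measured density, since strains may reach it at different times, and write down the actual reading.

3. Prepare the supernatants and incubate them with washed sheep erythrocytes. Keep the cell concentration, volumes, time and temperature the same as at the first site. Include sterile broth and detergent controls in every run.

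4. Remove the intact cells and read the absorbance of the released haemoglobin. Calculate percentage lysis as 100 × (sample − broth)/(detergent − broth).

5. If lysis saturates, dilute the supernatant and repeat, comparing it only with first-site values obtained at the same dilution.

6. Confirm that the strong and weak controls fall within their ranges and are well separated relative to their spread. Then compare each panel isolate with its own acceptance range. If you also test isolates against the strong reference, correct for multiple comparisons.

7. Investigate any failure by checking the harvest readings, the condition of the erythrocytes and the control absorbances before repeating the run.

Report the values as "percentage lysis at OD600 0.25", together with their variation between cultures. If the controls and panel meet the agreed ranges, you can accept the transfer without any further harvests.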